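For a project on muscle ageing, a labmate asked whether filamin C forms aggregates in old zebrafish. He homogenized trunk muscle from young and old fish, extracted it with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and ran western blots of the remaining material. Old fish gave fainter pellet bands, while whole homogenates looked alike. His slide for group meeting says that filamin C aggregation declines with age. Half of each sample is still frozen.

The slide goes beyond the data, because filamin C binds F-actin. These washes leave actin in the pellet, probably with plenty of working filamin attached. If old muscle loses some of that large pool, the band can fade even as scarce aggregates accumulate.

He needs a pellet that has no detectable actin but still holds a known aggregate. He should establish both on spare muscle and aggregate-bearing reference tissue, washing harder if actin persists and more gently if the aggregate vanishes. Aggregate recovery alone is insufficient, since mild preparations pass that test too.

The starting recipe runs at 0–4 °C in 50 mM HEPES, pH 7.5, with the pellet kept each time.

1. Lyse a 10% homogenate in 0.5% Triton X-100, spin for 20 minutes at 20,000 × g, resuspend and repeat.
2. Wash twice with 1.6 M sucrose containing 0.5% Triton. From here on, spin for 45 minutes at 130,000 × g.
3. Digest for 16 hours in 1 M NaCl with 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin, then wash without enzyme.
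4. Wash twice with 0.5% sarkosyl.
5. Dissolve in 8 M urea with 1% SDS.

For every fish, he should blot homogenate, mild pellet and stringent pellet. Stringent bands too faint to quantify can be scored blind as present or absent and compared as proportions. He should then ask whether positive fish have weaker mild pellets, including within each age group. With steady totals, that would fit a shift into aggregates without proving one.

This kind of reversal is known from just one protein, and actin binding is the inferred cause. Harsh washing also sacrifices some true aggregates. For now, the slide should read, "Cytoskeleton-bound filamin C may fall with age. Aggregation is unresolved and could be higher."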